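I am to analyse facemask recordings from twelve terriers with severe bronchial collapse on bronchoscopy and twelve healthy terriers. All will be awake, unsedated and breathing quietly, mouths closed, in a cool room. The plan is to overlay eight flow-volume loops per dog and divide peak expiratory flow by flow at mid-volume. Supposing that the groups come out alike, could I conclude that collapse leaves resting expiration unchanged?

Panting is the obvious worry, but quiet, closed-mouth breathing rules it out.

I am less easy about judging a process that unfolds in time on an axis of amount moved. Each phase gets space according to how much it delivers, so a slow phase shrinks to a sliver, however long it lasts.

Here the axis is exhaled volume. Severely affected dogs push most of a breath out quickly, probably with their abdominal muscles, and then trickle out the rest over about three quarters of expiration. The mid-volume point falls within the fast part, so I should expect a ratio near 1.2 in both groups. I would be calling a very abnormal breath unchanged.

Matching loops would therefore not support that conclusion. Severe collapse can give a long low-flow tail with no scooping, and I need time on the horizontal axis to measure it. I will end each expiration at the next sustained inspiration and check the zero-flow baseline. On the flow-time plot, I will measure from the fall below 25% of peak flow to the end of expiration, and divide by expiratory time. On the plot of volume still to be exhaled against time, I will express the area as a percentage of tidal volume times expiratory time. Then I will compare the dogs' medians, expecting longer tails and smaller areas with collapse.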